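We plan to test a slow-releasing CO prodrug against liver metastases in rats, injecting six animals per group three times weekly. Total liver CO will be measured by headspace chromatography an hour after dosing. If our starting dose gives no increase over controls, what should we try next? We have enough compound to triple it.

Your assay adds what you supply to what was already there, and a big fixed share makes any change look slight. Microbiologists meet this when they dissolve all the biofilm stain in a well: a heavy ring at the surface masks growth on the bottom.

Your ring would be the liver's own CO. Such a background probably explains why effective doses can go undetected in mouse lung. I only suspect the same in rats, but tripling could mean needless exposure.

Let biological response settle it, without requiring a CO rise. Confirm tolerability, then compare the starting dose with its CO-depleted product over two to four weeks, imaging weekly. If growth slows clearly and usefully, keep that dose, whatever the liver reads.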